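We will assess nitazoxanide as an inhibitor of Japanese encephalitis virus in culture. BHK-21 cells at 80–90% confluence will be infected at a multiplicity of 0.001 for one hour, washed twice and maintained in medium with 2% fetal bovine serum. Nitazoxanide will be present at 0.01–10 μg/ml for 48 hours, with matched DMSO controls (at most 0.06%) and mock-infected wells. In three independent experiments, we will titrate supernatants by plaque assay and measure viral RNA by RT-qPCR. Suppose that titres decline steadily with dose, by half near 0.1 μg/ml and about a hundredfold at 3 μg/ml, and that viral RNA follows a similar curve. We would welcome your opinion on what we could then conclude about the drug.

If these results led to a false claim of antiviral activity, the likeliest cause would be harm to the host cells. DMSO controls test only the solvent, and mock-infected wells reveal only visible damage unless viability is measured. Agreement between plaques and RNA would not help, since both depend on healthy cells. Nitazoxanide can uncouple mitochondria, and at a multiplicity of 0.001, modest losses in each replication cycle compound.

The doses make this an unlikely explanation for the whole curve. Titres halve near 0.1 μg/ml, about 0.3 μM, whereas marked toxicity is generally expected at roughly tens of micromolar. Nearly confluent cells in 2% serum have little growing left to do, so arrested growth would barely change the number available for infection. A hundredfold fall at 3 μg/ml, about 10 μM, would require substantial cell loss or metabolic impairment. Some stress is plausible there, and more so at 10 μg/ml, but it would hardly explain inhibition beginning thirtyfold lower.

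Drug carried into the plaque assay is a smaller concern, because serial dilution removes most of it and could not explain the fall in RNA.

The reasonable conclusion is that nitazoxanide inhibits Japanese encephalitis virus multiplication in BHK-21 cells dose-dependently, with a half-maximal concentration near 0.1 μg/ml under these conditions. A parallel viability curve in drug-treated, uninfected cells is needed to state a selectivity index and interpret the highest doses. The results would not identify the affected step, distinguish a viral from a host target, or establish efficacy in animals.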